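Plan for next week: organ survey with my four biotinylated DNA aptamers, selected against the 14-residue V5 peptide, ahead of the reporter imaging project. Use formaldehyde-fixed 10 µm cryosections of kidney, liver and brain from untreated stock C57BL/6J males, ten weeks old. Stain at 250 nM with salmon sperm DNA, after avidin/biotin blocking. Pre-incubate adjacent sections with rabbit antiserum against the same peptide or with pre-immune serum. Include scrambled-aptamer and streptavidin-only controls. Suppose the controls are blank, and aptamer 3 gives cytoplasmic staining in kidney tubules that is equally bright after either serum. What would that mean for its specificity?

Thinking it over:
My first temptation would be to read this through the competition, so I should work out what the antiserum has to bind on these slides. V5 comes from a paramyxovirus protein, and these are untreated stock mice with no tagged transgene or vector. There is no V5 in any of the sections. Whatever holds aptamer 3 in the tubules therefore has to be something else, however the sera behave.

Could the signal belong to the detection system? Kidney tubules are rich in biotin-containing mitochondrial enzymes and are autofluorescent, and both would look cytoplasmic. But either would appear with streptavidin alone, and I'm supposing that slide is blank after blocking. Renal uptake of oligonucleotides doesn't explain it either, because I'm applying them to fixed sections with no filtration or transport going on.

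General stickiness towards DNA is also unlikely, given the salmon sperm DNA and the blank scramble. Scrambling destroys the fold along with the sequence, though, so that control only tells me that something particular to aptamer 3 is needed. Its peptide-binding pocket might fit a mouse protein, or a separate structural feature might stick to fixed tubular material.

Can the sera separate those two possibilities? The antibodies might ignore a mimic that the aptamer recognises, in which case they would have nothing to occupy and the staining would stay equally bright. I'd see the same thing if another part of the aptamer were responsible. Even reduced staining would only have suggested a shared cross-reactant. Nor does the failed block show that aptamer 3 can't bind V5, since I never offered it any.

I would read the result, with high confidence, as sequence-dependent off-target binding in fixed kidney, with recognition of V5 itself untested by this survey. That makes background a real risk for reporter imaging, although a cytoplasmic site exposed by sectioning may be inaccessible in a living animal. I'll run the survey as an off-target screen and, if this pattern appears, rank aptamer 3 below any candidates that stay blank.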